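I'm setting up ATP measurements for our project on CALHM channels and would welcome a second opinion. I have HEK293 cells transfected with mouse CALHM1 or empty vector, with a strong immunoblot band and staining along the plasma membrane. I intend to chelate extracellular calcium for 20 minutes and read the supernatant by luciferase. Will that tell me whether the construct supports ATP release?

Yes, it will. Calcium removal gives false negatives with CALHM6, which is mostly intracellular in mammalian cells and probably needs recruiting to the surface. Your construct is CALHM1, which opens when external calcium falls, and your staining places it at the membrane. Go ahead as planned.

1. Seed CALHM1 and vector cells at equal density.
2. Rinse gently, since rough pipetting can itself release ATP.
3. Give half the wells of each group buffer with normal calcium and magnesium. Give the rest buffer lacking both and containing 5 mM EDTA, at the same pH.
4. Collect after 20 minutes and spin out any detached cells.
5. Measure ATP against standards made in each buffer. Luciferase needs magnesium, so ensure that it exceeds the EDTA in the final reaction.
6. Check LDH release to rule out lysis.

Subtract the chelation-induced rise in vector cells from the rise in CALHM1 cells. A positive difference that holds across independent transfections shows that your construct supports ATP release.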